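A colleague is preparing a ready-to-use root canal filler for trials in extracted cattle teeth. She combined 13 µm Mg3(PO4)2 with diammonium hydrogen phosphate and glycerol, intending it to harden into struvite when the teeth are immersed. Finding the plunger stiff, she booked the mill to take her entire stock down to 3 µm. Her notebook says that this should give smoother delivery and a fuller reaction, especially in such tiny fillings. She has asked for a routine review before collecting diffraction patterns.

Most people would reach for the mill too, since extra surface usually speeds a reaction. Here she should keep most of her stock as it is. Her paste contains no water, and struvite must acquire six waters per formula unit from the surroundings. Fine powder appears to obstruct their entry with tighter pores and a rapidly set crust. She could end up with hardly any struvite, much more of the monohydrate dittmarite, and no gain in conversion. Tiny fillings offer no assurance against this.

The plunger could also become harder to push. A mixture of sizes is the better remedy, probably because denser packing leaves more glycerol available for flow.

I recommend these changes.

1. Reserve the 13 µm powder as the base. To make more, sieve below 355 µm, dry-mill for around an hour, and verify the size by laser diffraction in isopropanol.
2. Take only a small portion to 3–4 µm in ethanol, then dry it. Substitute it for about 25% of the Mg3(PO4)2.
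3. Compare pastes with identical salt content and loading, such as 20% of powder mass and 2.95 g/mL. Read the plateau force through her dental tip. Use as few fines as handling permits, because they improve cohesion but sacrifice struvite.
4. Refine the day-three and day-seven patterns by the Rietveld method, including struvite, dittmarite, newberyite and starting powder. Further soaking may add struvite while leaving dittmarite behind.
5. Convert weight fractions to moles using the molar masses. With P moles of products and R of starting powder, report P/(P + 3R), which removes the diluting effect of crystal water.
6. Repeat the force and phase checks on syringes stored for several weeks.

The water-entry explanation is inferred, and long milling alters crystallinity too. Support is limited to one formulation, so she should analyse material that has actually set inside the teeth.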